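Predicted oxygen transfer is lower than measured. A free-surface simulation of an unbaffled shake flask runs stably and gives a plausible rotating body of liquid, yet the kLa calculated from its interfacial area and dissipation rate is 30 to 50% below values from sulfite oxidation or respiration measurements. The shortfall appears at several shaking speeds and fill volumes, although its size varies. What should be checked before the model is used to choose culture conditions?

Check first whether your interfacial area includes the thin film left on the wall. It carries a substantial share of the oxygen transfer in a wetting glass flask, is usually thinner than the wall cells, and varies in importance with speed and fill.

1. Compare the simulated wetted area with the whole band swept by the liquid. If the film is missing, add its contribution using penetration theory, with the exposure time between passes, allowing for saturation if it is very thin. Measuring kLa in a hydrophobic flask of the same shape is a useful test, because it should move towards your prediction.
2. Check dissipation against measured power or simulated wall torque. Include both viscous and turbulent parts. Since kL scales with its fourth root, halving dissipation explains only a 16% shortfall.
3. Try another kL model. Published eddy model constants differ enough to explain your gap, and these flows are often barely turbulent.
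4. Match oxygen solubility, diffusivity and temperature to the test liquid, and rule out chemical enhancement in the sulfite assay. This is less likely if respiration measurements agree.

Validate the corrected model on conditions you did not fit, and avoid a single correction factor. Until then, choose conditions from measured oxygen transfer capacity or a published shake flask correlation, leaving about 30% margin over peak culture demand.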